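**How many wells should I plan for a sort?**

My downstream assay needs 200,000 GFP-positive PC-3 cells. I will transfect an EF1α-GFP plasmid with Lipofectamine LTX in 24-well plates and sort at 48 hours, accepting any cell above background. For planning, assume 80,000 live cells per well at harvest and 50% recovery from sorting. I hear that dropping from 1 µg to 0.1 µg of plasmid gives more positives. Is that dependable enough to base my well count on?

The usual approach is to load each well with 1 µg and add wells until the numbers work. Its flaw is that this dose costs you expressing cells in PC-3, leaving only about 40% positive. With 0.1 µg and the same amount of lipid, expect about 70%.

And yes, you can plan on that. Your cells, reagent, construct and timing are the ones for which the effect is established, so you do not need a titration first. The gain is in the positive fraction, which suits your gate. You would need to measure brightness if you wanted only very bright cells.

The calculation is:

Wells = cells required ÷ (live cells per well × positive fraction × recovery).

Taking your harvest count and recovery as assumptions, the low dose gives 80,000 × 0.7 × 0.5 = 28,000 collected cells per well, so you need eight wells after rounding up. The standard dose gives 16,000 per well on the same assumptions and needs thirteen.

Here is how to set it up.

1. Plate 50,000 cells in each well.
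2. Make complexes from 0.1 µg of plasmid and 2.75 µL of LTX per well. Resist shrinking the lipid to match the DNA, because the recipe depends on changing the DNA alone.
3. Skip carrier DNA and empty vector. Leaving them out costs nothing, while topping up to 1 µg may cancel the improvement.
4. Put the complexes on the cells. You can do this in serum-free medium.
5. Harvest at 48 hours, set the gate with untransfected cells, and collect the live positives.

Since 70% is a round figure and your other inputs are estimates, allow a little margin. Transfect ten wells at 0.1 µg with full lipid, and keep one more untransfected for the gate.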